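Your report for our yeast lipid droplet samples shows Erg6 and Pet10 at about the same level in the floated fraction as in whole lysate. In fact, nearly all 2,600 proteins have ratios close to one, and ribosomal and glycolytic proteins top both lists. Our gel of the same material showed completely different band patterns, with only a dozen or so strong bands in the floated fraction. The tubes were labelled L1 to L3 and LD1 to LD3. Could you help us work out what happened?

The likeliest explanation is that lysate was measured in both sets of runs, and the mistake may well be ours. A fraction with a dozen strong bands shouldn't match lysate across 2,600 proteins, and Erg6 and Pet10 should be strongly enriched. Even a dirty prep would show differences, and normalization can't erase them. Please don't use these ratios or change your prep.

My first suspect is the analysis, because L1 and LD1 are easily confused when files are assigned to groups. We'll check that six distinct raw files were used and inspect each separately. If three are dominated by droplet proteins, we only need to correct the assignments and reissue the report. Mixed groups could also flatten the ratios, and would show up here as samples clustering against their labels.

If all six files look like lysate, the next suspect is a duplication at the bench or autosampler, with L tubes digested or injected in place of LD tubes. We'll compare the tube labels, preparation records and injection positions. An LD run that matches its L partner as closely as a repeat injection would support this. Reinjecting the correct digests fixes an injection error, whereas an earlier mistake needs a fresh digest. The same slip could have happened during aliquoting, so running any remainder from the submitted tubes beside your retained material on a gel would show what arrived.

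Less likely, the droplet protein was lost during lipid removal and those runs mainly recorded lysate carryover. Their raw signal would then be much weaker, and we'd repeat the extraction.

Could you send us the gel image and keep any leftovers at minus 80? If we need more, about 10 µg of protein per sample is plenty, or the floated lane itself can be digested if it's Coomassie stained. We'd label the replacements with distinct names such as TOTAL and FLOAT, and run the droplets first, after a blank.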